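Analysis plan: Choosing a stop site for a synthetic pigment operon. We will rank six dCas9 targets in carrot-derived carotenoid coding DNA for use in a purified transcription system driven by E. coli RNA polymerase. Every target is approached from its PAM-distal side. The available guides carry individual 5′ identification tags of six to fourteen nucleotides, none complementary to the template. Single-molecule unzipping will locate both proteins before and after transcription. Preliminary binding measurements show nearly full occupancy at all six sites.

The natural first analysis would rank the tagged guides by read-through and credit the differences to their sites. That would confound site with tag. Advancing polymerase rezips the bubble and strips the guide from its 5′ end. An unpaired extension weakens the block, probably by helping strand separation begin, and full occupancy offers no protection.

We will therefore base the ranking on untagged guides. At the best site, we will compare untagged and tagged versions with one bearing a six-nucleotide inverted repeat that pairs with the displaced DNA strand. We expect this bridge to block best and the tag worst. Support for the tail effect is slim, and its length dependence is unknown, so we will apply no assumed tag correction.

A pilot will set sample sizes. With 80% power and two-sided 5% significance, we need about 100 collisions per guide to distinguish 40% from 60%, or 390 to distinguish 40% from 50%, spread across replicate chambers.

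Each run will consist of stalling polymerase, binding dCas9, washing, chasing, quenching and unzipping. Chase time and GreB will remain constant, as GreB promotes passage.

For every chamber, B, A, C and N will denote the initial fractions with both proteins, polymerase alone, dCas9 alone and neither. Separate controls will give the spontaneous loss probabilities r for polymerase and d for each dCas9–guide complex. After the chase, U is the fraction with polymerase more than 60 base pairs upstream of the target, and F is the fraction bare or with polymerase downstream. To exclude events without collisions, we will compute:

c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

Eviction followed by stalling will count as removal only. Validation requires near-zero PAM-proximal read-through, agreement with bulk run-off, and loss of the PAM-distal force dip in most bridging-guide traces. Conclusions will not be extended to cells.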